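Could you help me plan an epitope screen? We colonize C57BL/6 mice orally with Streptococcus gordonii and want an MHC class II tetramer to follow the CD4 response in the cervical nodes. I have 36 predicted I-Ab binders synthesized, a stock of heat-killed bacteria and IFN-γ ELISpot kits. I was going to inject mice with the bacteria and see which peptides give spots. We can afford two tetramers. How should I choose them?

T cells specific for any one epitope can be very rare after immunization with whole bacteria, probably because the response is divided among so many. One responder in 100,000 gives just five spots from 500,000 cells, so your plan could discard a good candidate. Reverse it: immunize with peptides to expand those cells, then use killed bacteria in the wells to test natural processing.

1. Favor abundant surface or secreted proteins. Demote cleaved signal peptides and candidates with a strong second binding register.

2. Make four pools of nine. Inject each group subcutaneously with 100 µg of each peptide plus 25 µg LPS in incomplete Freund's adjuvant. Include an adjuvant-only group.

3. On day 12, purify CD4 cells from draining nodes and spleen. Plate 500,000 per well with 300,000 irradiated naive splenocytes.

4. Recall separately with subpools of three peptides (25 µg/mL), killed bacteria, no antigen, an irrelevant peptide and ConA. Titrate the bacteria around 10⁸ for the best separation from control mice. Develop for IFN-γ at about 46 hours.

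5. Immunize new mice with promising subpools. Consider priming finalists singly, because bacterial recall cannot distinguish pool members.

6. Subtract no-antigen counts. Pass a candidate only if both peptide and bacterial recall exceed those of adjuvant-only mice. Do not rank by peptide spots, which say nothing about presentation from bacteria.

7. Order tetramers for two passing candidates. After oral colonization, magnetically enrich binders from cervical nodes. Require more CD44-high CD4 binders than in sham-treated mice, with minimal CD8 staining.

Expect most candidates to fail. Support for this design comes from one bacterial species, and its gain in sensitivity is unknown. Only step 7 shows that colonization primes your cells.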